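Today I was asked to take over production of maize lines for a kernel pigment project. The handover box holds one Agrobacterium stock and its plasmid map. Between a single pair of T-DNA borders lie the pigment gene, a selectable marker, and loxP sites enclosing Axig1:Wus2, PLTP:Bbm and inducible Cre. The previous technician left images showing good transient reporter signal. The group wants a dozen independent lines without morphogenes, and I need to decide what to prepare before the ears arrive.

My first question is where the regenerating cell will get its WUS protein. If I were delivering morphogenes in one culture and the pigment gene in another, it would depend on a neighbour. I would then want PLTP driving Wus2, since weak Axig1 expression can leave that arrangement without any trait-bearing plants.

This map puts everything between the same borders, however. A cell receiving the complete T-DNA has both the pigment gene and its own Wus2, and Axig1 is sufficient for that. I have no reason to reclone or order another vector.

I will prepare our standard maize media, infect with this stock, and let somatic embryos form. Then I will induce Cre and regenerate under selection. PCR must show the trait present and the morphogene block gone, and I will track source embryos so that I do not count clones twice.

The images establish only delivery. My first batch will give me independent, excised events per embryo. I will divide twelve by that rate and roughly double the answer to set the total.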